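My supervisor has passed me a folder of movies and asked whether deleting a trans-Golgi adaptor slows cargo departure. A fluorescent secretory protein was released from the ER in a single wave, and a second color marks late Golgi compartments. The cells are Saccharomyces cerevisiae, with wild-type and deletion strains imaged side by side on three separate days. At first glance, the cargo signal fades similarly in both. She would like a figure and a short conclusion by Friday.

Most people would start by fitting the loss of Golgi fluorescence and comparing the strains. Before doing that, I should ask whether anything makes it misleading here.

In mammalian cells lacking AP-1 or BIG1/2 activity, microtubule-dependent tubules can drain the Golgi without proper sorting. That is when I would need parallel nocodazole experiments and a look at the carriers. These movies, however, are of budding yeast. Its Golgi cisternae are already dispersed, and its secretory carriers travel on actin cables. The microtubule route is not there to hide a delay, so the ordinary analysis is the right one.

1. I will check that both strains were imaged with the same settings and release conditions, then subtract background and correct for bleaching.
2. I will build a mask from the late Golgi marker in every frame, including all labeled cisternae, because individual ones move and mature.
3. I will sum the cargo signal within that mask for each cell and normalize it to its peak.
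4. I will compare the rising phases separately. Cargo that keeps arriving late could make departure look slow.
5. I will fit the decline to F(t) = A·exp(−t/τ) + C and inspect the residuals. If a trace never falls, I will give its retained fraction instead of forcing a fit.
6. I will summarize each strain by day and calculate τ(deletion)/τ(wild type), treating the days as the independent replicates.
7. I will plot the curves beside those ratios and their confidence interval.

If the interval lies above one, I will report slower departure. If it sits tightly around one, I will write that the deletion does not appreciably slow this cargo's exit, and if it is wide, I will say what size of delay remains possible. That answers her question about speed using the movies we already have.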